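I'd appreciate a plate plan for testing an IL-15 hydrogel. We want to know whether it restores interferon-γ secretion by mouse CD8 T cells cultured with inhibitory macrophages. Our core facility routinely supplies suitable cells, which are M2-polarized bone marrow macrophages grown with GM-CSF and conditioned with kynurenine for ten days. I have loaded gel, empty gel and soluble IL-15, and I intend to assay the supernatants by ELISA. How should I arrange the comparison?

You can use the facility's cells as supplied. Kynurenine acts slowly on these macrophages because they must metabolize it first, so a batch collected after six or seven days would have gained little suppressive activity. Anyone asking which receptor is responsible would also need to inhibit that metabolism and see whether quinolinate still works. Here, conditioning lasts long enough, and the question concerns your gel. An enzyme inhibitor would contribute nothing to the answer.

Rinse away the conditioning medium and seed equal numbers of viable macrophages. Add activated CD8 cells at a ratio of five to one. Set up four treatments: no addition, empty gel, loaded gel and a matched dose of soluble IL-15. Repeat all four on T cells alone, which lets you confirm suppression and see how much the gel stimulates T cells anyway.

Collect every supernatant at the same time, and count live T cells to help interpret the ELISA. Order the standard ten-day preparation, and judge recovery by comparing loaded gel with empty gel.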